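A stem cell biologist would assume that an inhibitor with no effect, even at high doses, hits a dispensable pathway. Yet drugs that lower interferon signalling can look inert in albumin medium while curbing mouse blood stem cells in albumin-free medium. Inflammatory cytokines in the former possibly replace the lost signal.

A protein chemist might equally trust a good yield. But bacteria engineered to insert phosphoserine at a stop codon can, without their termination factor, insert ordinary amino acids instead and finish the chain anyway. In both cases, a healthy total can conceal a failing process.

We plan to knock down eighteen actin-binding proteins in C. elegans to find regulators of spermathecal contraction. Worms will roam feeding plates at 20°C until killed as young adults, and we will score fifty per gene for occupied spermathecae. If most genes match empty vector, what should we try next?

Occupancy is also a total, which a second process could keep normal. Body movement may push embryos out, much as cytokines may sustain growth or ordinary amino acids sustain yield. Real regulators would then be discarded, and larger counts would not reliably recover them. Although that explanation is untested, a knockdown with normal occupancy can fail most transits in immobilized worms.

1. Advance genes with raised occupancy, and film the rest before dropping any.
2. Immobilize live young adults on 5% agarose with 0.05 µm polystyrene beads.
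3. Record the first ovulation at one frame per second, until exit or for 30 minutes.
4. Compare failures and timings with identically mounted controls, which should almost always complete transit.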